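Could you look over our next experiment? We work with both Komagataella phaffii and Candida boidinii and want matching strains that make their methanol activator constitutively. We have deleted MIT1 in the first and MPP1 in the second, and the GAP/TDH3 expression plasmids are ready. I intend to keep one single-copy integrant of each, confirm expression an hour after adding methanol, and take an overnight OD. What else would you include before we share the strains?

Make a series with one, two and three verified copies in each species, and compare it with the deletion complemented under the native promoter. That matters more than any added assay. Methanol drives the native genes up sharply, while GAP/TDH3 output can fall and protein stocked on glucose can dwindle. Your single-copy K. phaffii will probably grow slowly with weak target expression, and your C. boidinii will probably not grow on methanol at all. Both may look perfect on glucose.

Next, extend the RNA sampling. Your one-hour point could catch the constitutive strains during a temporary lead. Take a pre-shift sample and four hourly ones, and measure the activator, alcohol oxidase, DAS and FLD1. Correct for ACT1, then use each species' glucose-grown control to calibrate all its strains. The induced control is the level to aim for.

In separate flasks, give cells 0, 0.01, 0.1 or 1% methanol and harvest after two to three hours. Look for the normal alcohol oxidase and DAS maximum near 0.1%.

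Replace the overnight OD with curves lasting several days. Run a pilot first so that slow strains get suitable late samples.

Save supernatant at each reading. Add an equal volume of Nash reagent, leave it for 30 minutes at 30°C, and measure at 410 nm against 0.04–0.2 mM formaldehyde, diluting high samples. A short spike is fine. A sustained level suggests that production and consumption are mismatched, while none in a stalled culture suggests little oxidation.

Finally, share the lowest-copy strain that equals its control for growth and clearance. Two may do in K. phaffii, but even three may leave C. boidinii slow. Don't add copies blindly, because surplus activator can depress targets in C. boidinii. Few strains underpin these expectations, so trust your own curves. Anyone who needs a normal response to methanol concentration should receive the native-promoter version, even if another grows equally well.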